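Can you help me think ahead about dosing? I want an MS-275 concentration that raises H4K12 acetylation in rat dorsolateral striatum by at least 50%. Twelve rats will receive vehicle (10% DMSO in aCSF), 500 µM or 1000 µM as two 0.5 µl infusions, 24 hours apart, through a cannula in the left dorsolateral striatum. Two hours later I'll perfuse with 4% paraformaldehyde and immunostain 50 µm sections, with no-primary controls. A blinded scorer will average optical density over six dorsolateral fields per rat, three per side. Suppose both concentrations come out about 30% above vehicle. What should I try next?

Split your existing measurements by hemisphere before trying another dose, because 500 µM may already meet your target.

A 0.5 µl infusion into striatal tissue spreads only a millimetre or so. The right dorsolateral striatum is many millimetres away and should receive almost none, yet it supplies half of your fields. If that side stays at vehicle level, a 30% rise in the six-field average means a rise of roughly 60% on the left. The similar results at 500 and 1000 µM would fit a local response that has already levelled off, in which case more drug would add little.

Compare the three left fields in treated rats with the left fields in vehicle rats, which also accounts for cannula injury and DMSO. Do the same for the right, keeping the rat as the unit of analysis. With four rats per group, the estimate will be rough. If the left side is up by at least 50%, use 500 µM, and cannulate both sides if you need the effect bilaterally.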